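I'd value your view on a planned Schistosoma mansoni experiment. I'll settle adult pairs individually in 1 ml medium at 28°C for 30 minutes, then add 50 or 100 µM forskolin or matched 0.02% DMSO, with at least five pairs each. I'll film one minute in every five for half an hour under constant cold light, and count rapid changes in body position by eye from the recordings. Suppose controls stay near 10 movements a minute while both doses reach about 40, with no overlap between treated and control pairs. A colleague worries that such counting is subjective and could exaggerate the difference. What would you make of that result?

I would take that as a real, roughly fourfold increase in movement caused by forskolin, even though the counting is by eye.

My worry was that deciding what counts as a rapid change in position takes judgement, and someone who knows the treatment might score borderline twitches more generously. But how much could that add? I can imagine a few extra counts a minute, or perhaps a rough 20 to 30 percent shift. Even if the controls were really 13 and the treated pairs really 30, the rate would still have more than doubled. To produce the whole gap, the scorer would have to invent or overlook about 30 movements every minute, consistently enough that no treated pair overlapped a control.

Ten a minute is one movement every six seconds, while forty is one every second and a half. Anyone watching would see that difference, and both rates are slow enough to count, particularly on recordings you can replay. If anything, movements in very active worms run together and get undercounted. Coding the video files is an easy way to firm up the exact figure, but I would not expect it to alter the finding.

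The groups also share the same solvent, temperature, lighting and settling time. So I would report that forskolin raised movement from about 10 to about 40 a minute, with no further increase apparent between 50 and 100 µM.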